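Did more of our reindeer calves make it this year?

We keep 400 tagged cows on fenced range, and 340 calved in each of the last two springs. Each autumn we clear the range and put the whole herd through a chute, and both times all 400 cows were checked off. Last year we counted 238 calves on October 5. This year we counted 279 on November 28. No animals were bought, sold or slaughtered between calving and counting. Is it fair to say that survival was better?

Best answer: Yes, and the ordinary calculation will do.

Different dates can mislead when a ratio comes from whichever groups a survey crew happens to spot. In free-ranging caribou, the observed ratio can rise over autumn despite deaths, possibly because cows with calves join visible groups later. That requires some animals to go unseen. Your whole herd passes through a chute with every cow accounted for, so you should apply no such adjustment.

Start by dividing calves counted by calves born, taking one calf per birth, as is normal for reindeer. Last year gives 238/340 = 0.70, and this year gives 279/340 = 0.82. Dividing calves per cow by the proportion that calved, 0.85, gives the same answers.

Then take the difference, which is about 12 percentage points. Because you counted every animal, this is what actually happened in your herd.

To judge whether it exceeds the luck of individual calves, calculate the usual standard error for two proportions:

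SE = √(0.70 × 0.30/340 + 0.82 × 0.18/340) ≈ 0.032.

The 95% interval is 0.12 ± 1.96 × 0.032, or about 6 to 18 points. This treats calf fates as independent, so it will be too narrow if losses came in clusters.

Finally, consider the dates. In a closed, fully counted herd, calf numbers can only hold steady or fall once calving ends. At least 279 calves must therefore have been alive on October 5 this year, and the later count makes your comparison conservative. If you logged deaths between October 5 and November 28, add them back for a closer match.

You can report that survival to early October was 70% last year and at least 82% this year. The counts alone won't tell you why it improved.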